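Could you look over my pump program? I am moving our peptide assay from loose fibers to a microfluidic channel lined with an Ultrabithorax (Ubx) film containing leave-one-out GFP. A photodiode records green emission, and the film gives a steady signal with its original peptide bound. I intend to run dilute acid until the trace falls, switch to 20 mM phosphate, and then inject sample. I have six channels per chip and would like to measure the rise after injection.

Change both the acid and rinse reservoirs. Your film presents the same positive Ubx as a fiber. When the pH rises, acidic residues surrounding GFP's vacated site are thought to bind it, so the trace could fall perfectly and never recover.

Pump 100 mM glycine-HCl, pH 2.0, containing 1.25 M NaCl for 10 minutes. Follow with three washes of 100 mM sodium phosphate, pH 8.0, also containing 1.25 M NaCl. Prime the lines so that no plug of dilute buffer arrives between them, because the charges need screening while GFP refolds.

Then load 120 µM peptide in 100 mM sodium phosphate with 0.5 M NaCl, pH 8.0, and stop the flow overnight at 25°C. Run a matching channel without peptide, and express each reading relative to its starting signal.

For fibers, the useful window is 1.0–1.25 M, with poor recovery at 0.5 M and obscuring background at 1.5 M. I cannot promise that films match, so cover that range in 0.25 M increments across two chips and keep the best sample-to-blank ratio.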